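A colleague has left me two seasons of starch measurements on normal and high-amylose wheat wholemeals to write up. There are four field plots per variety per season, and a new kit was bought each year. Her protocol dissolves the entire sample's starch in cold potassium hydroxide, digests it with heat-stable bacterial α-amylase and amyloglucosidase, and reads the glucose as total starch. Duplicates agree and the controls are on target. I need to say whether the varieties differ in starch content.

Wholemeal, high amylose and two kits make me pause. That combination causes trouble in resistant starch assays, where the result is whatever survives 16 hours with pancreatic α-amylase. There, swapping the enzyme lot can double one flour's value and move another's far less, with nothing much showing in controls or purified starch.

Her protocol measures total starch, though. She dissolved the starch first, resistant fraction included, and digested it to completion. There was no pancreatic digestion and no surviving pellet to measure, so the step that creates that problem is absent. I have no reason to repeat the work with a second pancreatic enzyme lot.

I will do the standard analysis. First I will convert to dry weight and average the duplicates, leaving one value per plot. Next I will fit variety, season and their interaction, adding field blocks if she used them, and inspect the residuals. Then I will report the difference between varieties with its 95% confidence interval, giving each season separately if the difference changes between years.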